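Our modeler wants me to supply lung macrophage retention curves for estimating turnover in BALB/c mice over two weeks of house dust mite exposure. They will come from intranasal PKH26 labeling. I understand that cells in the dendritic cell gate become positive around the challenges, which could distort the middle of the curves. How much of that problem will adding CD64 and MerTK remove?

I can't promise a percentage. Tighter gating is worth trying first, and should help insofar as macrophages are spilling into that gate. Dendritic cells that had swallowed labeled cells would stay positive. Clean monocytes and granulocytes won't tell me, since they stay essentially negative anyway.

I'll measure the dendritic signal before and after tightening, using challenge-week lungs with matched saline and no-dye controls, and check that the curves hold. The modeler will get separate alveolar and interstitial curves, each scaled to its own baseline, with dendritic cells excluded by markers.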